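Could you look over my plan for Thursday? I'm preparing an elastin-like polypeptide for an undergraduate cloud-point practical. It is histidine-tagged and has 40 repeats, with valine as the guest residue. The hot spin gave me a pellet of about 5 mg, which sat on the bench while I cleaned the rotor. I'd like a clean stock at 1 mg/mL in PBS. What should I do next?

Gentle mixing in cold buffer is the usual first choice, and it is right here. Persistent aggregation, which calls for brief warming and sonication on ice, mainly affects short, more hydrophobic chains, such as 20-repeat leucine constructs above roughly 0.4 mg/mL. Your 40-repeat valine chain should dissolve on cooling despite its time on the bench. Add 5 mL of ice-cold PBS, mix until dissolved, spin cold, and keep the supernatant. Findings aren't uniform across labs, so confirm on your usual gel that the supernatant holds the product.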